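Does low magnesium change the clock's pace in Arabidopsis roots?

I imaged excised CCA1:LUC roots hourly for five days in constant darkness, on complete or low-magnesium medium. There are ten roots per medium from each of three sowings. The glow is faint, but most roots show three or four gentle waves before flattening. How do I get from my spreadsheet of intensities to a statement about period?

Most people would fit a cosine to each root and run a t-test. With so few weak waves, however, the way you measure period can decide whether the clock looks faster or slower. If later waves broaden, for instance, their rising edges come early and their falling edges come late. Roots sharing that distortion can give convincing p-values in both directions. I would do this instead.

1. Delete spikes and the opening 12 hours. Subtract a centered 24-hour moving average, smooth over three hours, and use hours 24 to 96 for every period estimate.
2. Separately, remove an exponential trend from each raw trace and test whether its circadian spectral peak exceeds a 1/frequency² background. Report the fraction passing on each medium, because barely rhythmic controls make a poor reference.
3. Get five periods per root. Take τ from y = A·exp(−kt)·cos(2πt/τ + φ), then the mean spacing of peaks, of troughs, of upward mean-crossings and of downward mean-crossings. **Keep five columns, since averaging would conceal any conflict.**
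4. Divide the standard deviation of each root's five values by their mean, and plot this by medium. A few percent is reassuring, while around a tenth means over two hours of disagreement. These are only rough guides.
5. For each column, compare the media using 10,000 label shuffles within sowings. Multiply the p-values by five for a Bonferroni correction.
6. Publish all five differences. If the signs match, give the direction and range, even if some are nonsignificant. An effect in just one column is tentative. If significant effects oppose each other, say that the direction depended on the method and remains unresolved.

Evidence for such reversals is narrow, and no estimator is known to be best. Check your roots with another clock reporter or longer imaging.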